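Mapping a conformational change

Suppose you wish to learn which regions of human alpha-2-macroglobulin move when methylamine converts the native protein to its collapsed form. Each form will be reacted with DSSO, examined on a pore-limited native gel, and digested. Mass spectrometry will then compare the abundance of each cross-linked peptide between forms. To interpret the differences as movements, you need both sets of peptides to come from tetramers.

The customary rule accepts only samples giving one intact gel band, but here it would discard usable native protein. Following DSSO treatment, that form shows some dimers on the gel while remaining tetrameric by size-exclusion chromatography. The collapsed form is not known to split. Where the dimers originate, in the gel or partly in solution, is an open question.

Chromatograph each treated form beside its own solvent-only control at matched concentration. When the controls are intact and enough treated tetramer is recovered, digest the central peak fractions and make the comparison.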